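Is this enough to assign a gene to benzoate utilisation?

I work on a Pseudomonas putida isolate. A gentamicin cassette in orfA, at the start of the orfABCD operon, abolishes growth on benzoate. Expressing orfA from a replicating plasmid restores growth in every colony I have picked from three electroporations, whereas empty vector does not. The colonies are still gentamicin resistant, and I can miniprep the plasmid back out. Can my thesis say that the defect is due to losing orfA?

Best answer: Not yet, because you may have restored orfBCD too.

Your cassette may block their transcription. Since the plasmid shares orfA sequence with the chromosome, one crossover past the cassette can place its promoter and an intact orfA ahead of them. Such cells stay resistant and can still contain free plasmid. Empty vector cannot recombine this way, and independent electroporations can all produce the same outcome. Two crossovers can also repair the locus outright.

Recombination is an inferred explanation for this kind of restored expression, and its general frequency is unknown. You can settle the matter for your strain as follows.

1. Start with the decisive measurement, which is orfBCD expression in the rescued clones themselves. Use RT-qPCR or immunoblots on the cultures you test for growth, and include wild type, mutant and empty vector. Choose conditions in which the wild type expresses the operon.

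2. Examine the locus in those clones. Chromosomal primers outside the cloned segment give a wild-type-sized product if it has been repaired. A vector primer paired with a chromosomal primer detects integration, as does a Southern blot.

3. Combine the findings. If the cells grow while orfBCD stay off, orfA is sufficient for rescue. If orfBCD come back on, they could account for none, some or all of the recovery.

4. Resolve any ambiguity by giving the insertion mutant orfBCD alone. Alternatively, delete orfA in frame without a marker and supply it from a distant site, keeping shared sequence to a minimum. Confirm expression in whichever strain you build.

5. Compare any other insertions you have. One that lowers orfBCD just as much but leaves OrfA functional is especially useful. If that strain grows on benzoate, loss of orfBCD alone is unlikely to explain your phenotype.

Finding orfBCD switched back on would not show that orfA is uninvolved. Your thesis would simply need the evidence from the last two steps to make that assignment.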